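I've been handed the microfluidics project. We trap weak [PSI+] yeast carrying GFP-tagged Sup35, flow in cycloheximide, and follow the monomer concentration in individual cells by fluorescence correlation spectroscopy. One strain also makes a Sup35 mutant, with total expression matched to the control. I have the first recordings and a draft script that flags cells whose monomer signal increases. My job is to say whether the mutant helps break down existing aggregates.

The script assumes that monomer stays level unless something releases more. But the aggregates will keep capturing it after translation stops, whichever instrument I use. In this weak variant I expect control traces to slope downward, so a level mutant trace could be the very effect I want. The script would discard it.

I'll replace the flag with R = monomer after / monomer before, starting with a 100-minute interval and adjusting it from wild-type recordings. I'll average cells within each culture and use at least five cultures per strain. My first test is whether mutant R is significantly higher than wild-type R, even if both are below 1.

I also need parallel chambers with cycloheximide plus 3 mM guanidine hydrochloride for both strains. Inhibiting Hsp104 must significantly lower mutant R and restore the downward slope. Otherwise, I could just be watching protein that cannot join aggregates.

I haven't validated this optical readout, and bleaching or small polymers could mislead me. I'll check bleaching in prion-free cells and compare against SDS-soluble Sup35 on blots.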